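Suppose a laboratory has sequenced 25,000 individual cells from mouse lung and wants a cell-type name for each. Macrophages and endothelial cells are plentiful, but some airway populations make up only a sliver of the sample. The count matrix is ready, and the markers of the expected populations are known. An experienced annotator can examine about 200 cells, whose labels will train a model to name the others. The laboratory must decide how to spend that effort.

The decisive step is to send the annotator the cells at the very top of the model's uncertainty ranking, having dealt with artifacts separately. Uncertainty is measured by entropy, H = −Σ p log₂ p, where p runs over a cell's predicted type probabilities.

Because doublets can look ambiguous, cells near the 75th percentile of entropy may seem a prudent middle course. In doublet-filtered data, however, expect that choice to do worse than drawing cells at random, while the highest-entropy cells do better. One possible reason, still untested, is that a narrow band misses the rare types and hard boundaries in the tail while also giving up the breadth of a random sample.

In practice, begin by filtering doublets and reducing the normalized expression matrix to about 20 principal components. Go through the expected lung types in turn, taking for each the remaining cell with the highest mean marker expression, until about 20 cells have been chosen. Have these labeled. Such a start is most valuable when the budget is small.

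Next, train a random forest, which generally picks better training cells than logistic regression. Score all unlabeled cells, label the ten with the greatest entropy, and retrain. Continue until the 200 labels are spent. If a selected cell looks like two cells captured together, discard that cell alone and keep drawing from the top. Ranking by lowest maximum probability works too, but retreating to its 25th percentile fails in the same way.

Keep a count of the types found, since an unrepresented airway type can pass for a labeled relative without ever raising the entropy.

No strategy wins everywhere, and this ordering is unproven when doublets are abundant or labels unreliable. Where reference labels exist, check it against equally sized random samples, using held-out balanced accuracy across about ten train-test splits. Test even a 95th-percentile rule before trusting it.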